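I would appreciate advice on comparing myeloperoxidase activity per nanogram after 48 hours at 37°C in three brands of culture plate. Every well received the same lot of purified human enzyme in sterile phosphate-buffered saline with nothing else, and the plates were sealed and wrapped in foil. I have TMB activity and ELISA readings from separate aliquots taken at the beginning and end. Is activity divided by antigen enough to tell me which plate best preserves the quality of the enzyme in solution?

Yes, the ordinary ratio suits this experiment. It becomes misleading when myeloperoxidase is secreted into culture medium and the result is read as an intrinsic property. There, cells and light-exposed medium generate hydrogen peroxide, which inactivates the enzyme unevenly between cultures while the antigen remains. Such experiments call for catalase during conditioning.

Your wells held only purified enzyme and saline in the dark. Neither peroxide source was present, so you have no reason to add catalase or repeat the incubation.

Convert both sets of readings to concentrations using the same purified standard, staying within each curve's working range. Calculate 100 × active enzyme / total enzyme for each well, and express the final value as a fraction of the starting value. Compare those fractions across replicate plates of each brand.

Report antigen recovery alongside them, because protein can stick to plastic. Falling antigen with a steady ratio suggests loss from solution, whereas a falling ratio means that the remaining enzyme has become less active. Choose the plate that best maintains both.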